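A 96 kDa peak appears when plasma frozen for many months is separated by size. It contains apolipoprotein F that has slipped off low-density lipoprotein, even at −80 °C, so the lipoprotein seems to have carried less than it did.

Respiratory syncytial virus also changes in the cold. Over a few refrigerated days, most of its surface F protein can refold, leaving little for antibodies against the original shape to detect. In both cases, the assay describes what storage has made of the sample.

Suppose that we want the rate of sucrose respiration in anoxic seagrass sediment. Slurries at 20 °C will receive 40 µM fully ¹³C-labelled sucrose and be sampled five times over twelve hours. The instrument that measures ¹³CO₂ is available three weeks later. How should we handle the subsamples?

These samples also wait with their reactive ingredients together, so starting material can keep turning into product. Here, cells can respire leftover sucrose. Extra ¹³CO₂ in early vials lowers the fitted rate, and in late vials raises it.

Mercuric chloride is the customary preservative, but even a heavy dose may not stop this metabolism, so keep a separate record of substrate loss. At every time point, including zero, seal 3 ml in a nitrogen-flushed vial with at least 50 µl of the saturated solution, and immediately freeze 2 ml unpoisoned. Measure labelled sucrose in the frozen portion.

Since sucrose has twelve carbons, excess ¹³C in dissolved inorganic carbon cannot exceed twelve times the sucrose lost. If 35 µM remains, the ceiling is 12 × (40 − 35) = 60 µM. Reject and report any vial that exceeds its ceiling by more than the combined measurement error.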